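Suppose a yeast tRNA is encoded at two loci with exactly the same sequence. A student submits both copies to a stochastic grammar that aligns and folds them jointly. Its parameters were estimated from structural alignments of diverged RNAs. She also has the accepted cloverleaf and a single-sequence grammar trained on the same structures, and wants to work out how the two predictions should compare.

Begin with the training data. If stems are preserved more often than independent loop positions would suggest, the emission probabilities record that difference. Two unchanged positions can be emitted as one pair or as two unpaired bases, so compare

R = P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)].

When R exceeds one, identity tends to favor pairing, although transition probabilities also contribute. With identical copies, every candidate pair receives this encouragement, including spurious ones in loops. Thus the absence of covariation does not reduce the model to its single-sequence parent.

Now let C, N and T count correct, predicted and reference pairs. Sensitivity is C/T, positive predictive value (PPV) is C/N, and therefore sensitivity/PPV = N/T. The copy supplies no new information, so expect C to stay roughly constant while N grows. If N grows by a fifth, PPV loses a sixth of its value, or ten points from a starting value of 60%.

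This mechanism is plausible but has not been isolated experimentally. The student should calculate R and compare N/T between both grammars on known structures. For prediction, she should fold alone or find a partner of about 55–80% identity.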